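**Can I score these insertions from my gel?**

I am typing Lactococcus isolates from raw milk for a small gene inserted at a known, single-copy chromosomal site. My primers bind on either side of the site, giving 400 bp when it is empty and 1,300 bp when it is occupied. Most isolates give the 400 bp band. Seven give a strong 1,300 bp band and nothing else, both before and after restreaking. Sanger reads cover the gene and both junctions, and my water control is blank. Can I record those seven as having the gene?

**Best answer**

A hasty verdict of "unconfirmed, possibly stray DNA" would throw out seven good calls. You can record them as carriers.

That objection applies when primers sit inside a gene and the result is simply a band or no band. A noncarrier then offers no competing target, so a trace of outside template can give a repeatable product with a perfect sequence, even after several restreaks. Such screens need qPCR against a single-copy gene, or genome sequencing, to establish carriage.

Your primers flank the site, so a noncarrier's own chromosome is a template too. If one of your seven had an empty site plus a trace of carrier DNA, the empty version would be vastly more abundant and, being shorter, would also amplify more readily. You would see the 400 bp band, just as you do in your other isolates. Getting only the long product shows that the occupied site is the dominant template.

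Score the gel as usual, and keep the image and junction reads with your records.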